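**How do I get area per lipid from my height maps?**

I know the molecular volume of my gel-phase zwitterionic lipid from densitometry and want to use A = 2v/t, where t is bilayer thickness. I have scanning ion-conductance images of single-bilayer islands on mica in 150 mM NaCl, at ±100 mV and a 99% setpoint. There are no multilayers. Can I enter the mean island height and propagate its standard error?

**Best answer:** That height would probably make your area much too small. Pipette standoff is largest near zero charge and decreases on both sides, so nearly neutral lipid looks too tall against charged mica even after averaging polarities. The error can rival the thickness.

The simplest fix is to obtain t by atomic force microscopy (AFM) at about 100 pN. Otherwise, correct the heights:

1. Level, align and subtract your images to get Δh = h(−100) − h(+100).
2. Estimate σ_lipid − σ_mica ≈ 5.8 Δh, with charge density in mC/m² and Δh in nm.
3. Compute standoff d(σ, V) over ±50 mC/m² from Poisson–Nernst–Planck approach curves for your own pipette geometry.
4. Record approach curves on bare mica at both biases in quick succession. Match their standoff difference to the model to find σ_mica.
5. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V), then A = 2v/t.

This is a lightly tested estimate, so allow roughly a nanometre of uncertainty in t. Check against AFM, because agreement between the corrected polarities is largely built in.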